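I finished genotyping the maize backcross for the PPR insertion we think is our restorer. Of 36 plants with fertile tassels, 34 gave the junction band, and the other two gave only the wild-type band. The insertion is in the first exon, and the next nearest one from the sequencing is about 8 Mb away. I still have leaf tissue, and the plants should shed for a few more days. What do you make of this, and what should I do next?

The insertion is clearly linked to the restorer and remains a good candidate. Assuming CMS-S with the restored parent as male, those two plants may well carry new restorers, since mutations at many loci restore pollen and every such cross selects for them. Rule out junction PCR dropout, swapped samples, stray seed and cytoplasmic reversion too. They could also be true recombinants, putting the restorer roughly 6 cM away, which could fit the insertion at 8 Mb.

1. Today, tag and resample both plants, bag their tassels, and cross each onto sterile testers and known carriers as soon as you have pollen. Self them too if silks allow. This step can't wait.
2. Stain their pollen with iodine beside a known carrier. About half filled indicates a heterozygous restorer, while nearly all filled suggests a revertant or normal cytoplasm.
3. Extract fresh DNA and run junction and wild-type reactions separately, testing both insertion ends with a known carrier alongside. A junction band resolves that plant.
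4. If they stay negative, check cytoplasm and parentage markers, then score all 36 for the neighboring insertion and flanking markers. Retaining the restorer haplotype on just one side indicates recombination.

If your restorer is homozygous seed-lethal, the carrier crosses test allelism: about half defective kernels means the same gene, and normal kernels mean a different restorer, which doesn't count against the PPR. Otherwise, test linkage in the tester progeny.

If either plant transmits restoration that is allelic or linked to this region without the insertion, move to the neighboring candidates, after sequencing the PPR site for an excision footprint. If both are explained, pursue a second allele as proof.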